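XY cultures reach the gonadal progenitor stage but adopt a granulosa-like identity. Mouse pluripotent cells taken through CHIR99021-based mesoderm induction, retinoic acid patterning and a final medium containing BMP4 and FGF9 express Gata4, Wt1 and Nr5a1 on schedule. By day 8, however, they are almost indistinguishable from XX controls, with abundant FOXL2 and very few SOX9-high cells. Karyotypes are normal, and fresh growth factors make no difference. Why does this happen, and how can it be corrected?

Most likely, WNT signalling is preventing SOX9 from becoming established. This sequence of media gives granulosa-like cells even from normal XY lines unless WNT is inhibited. FGF9 mainly reinforces SOX9 once it is on, so neither fresh protein nor a higher dose solves the problem.

1. Inhibit WNT first, because endogenous WNT4 and RSPO1 can continue after CHIR is removed, and CHIR's own effect may linger. Keep the early CHIR, which Nr5a1 induction needs, and wash it out thoroughly. On day 4 after aggregation, change to 20 µM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KSR. The customary 1 to 2 µM IWR1 may be too little, and the minimum dose is uncertain. Earlier inhibition can compromise mesoderm induction.

2. Keep BMP4 despite its pro-ovarian role in embryos, since Sertoli-like cells form in its presence once WNT is inhibited. Residual retinoic acid can favour granulosa identity, so use a vitamin A-free supplement in the final stage.

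3. If WNT inhibition fails, the line may induce Sry poorly or be unusually sensitive to its timing, as the C57BL/6 background is. Compare a 129 or F1 hybrid line.

Split one batch between your current medium and 20 µM IWR1, with lower doses alongside if you wish, keeping BMP4 and FGF9 throughout. Measure Sry, Sox9 and Axin2 every 12 hours around Nr5a1 onset, since the Sry pulse is easily missed. Include no-RT controls because genomic DNA readily gives a false Sry signal. A clear pulse without sustained Sox9 suggests antagonism, whereas no pulse suggests an induction problem. Score SOX9 together with AMH and FOXL2 on day 8, as PAX8-positive supporting-like cells also express SOX9.

If nothing rescues the cultures, induce Sry or Sox9 with doxycycline for about 48 hours at the progenitor stage.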